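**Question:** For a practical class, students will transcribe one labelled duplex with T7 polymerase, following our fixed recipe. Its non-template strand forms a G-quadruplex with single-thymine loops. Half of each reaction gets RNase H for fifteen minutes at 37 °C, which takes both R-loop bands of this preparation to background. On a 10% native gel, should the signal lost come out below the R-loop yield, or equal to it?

**Best answer:** You are defining an amount by its response to a treatment. Such estimates fall short when one variety responds poorly, because the remainder is mistaken for background.

Your template is a candidate. With brief digestion at 25 °C, R-loops containing short-looped quadruplexes can partly persist, probably owing to the fold's stability. Experience varies between groups, so anyone using those conditions should check for survival and quantify verified bands before digestion.

The shortfall, however, equals whatever R-loop is left, and your longer, warmer treatment leaves none detectable. Expect the signal lost to equal the yield, within measurement error. Have the students sum the two bands, divide by total DNA signal in each lane, and subtract the digested value as usual.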